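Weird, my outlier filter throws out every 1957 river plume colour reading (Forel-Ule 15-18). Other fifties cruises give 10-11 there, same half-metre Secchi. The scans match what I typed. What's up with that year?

My best bet is that 1957 is right and the other cruises were capped. The scale joins two sets, Forel (1-11, blue to green) and Ule (12-21, yellowish to brown). A crew carrying only the first would log a brown plume as 10-11, whereas 15-18 is entirely believable with half-metre visibility. Restore the readings, and have the filter mark values for review instead of deleting them.

The quickest test is to count classes by year for turbid samples (Secchi roughly 2 m or less). Almost nothing above 11, where known full-scale years often exceed it, suggests a cap, especially with a pile-up at 11 or many blanks. Check the cruise reports for a change of ship, observer or kit, though it may have gone unrecorded.

If it looks capped, test colour trends only from when Ule classes appear consistently, which 1957 alone doesn't establish. Exclude the earlier period whole, since dropping just the plume rows biases it towards clear water. If too little remains, use Secchi depth.

Otherwise, look at 1957's stations outside the plume, including turbid ones. If they also read high, suspect viewing without the white disc, a different observer, or a faded or differently mixed scale. Only correct for those if overlapping stations give you a consistent offset.

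If only the plume shifted, it may be real. Humic floodwater or sediment from a different source can change hue while barely moving a rounded Secchi reading. Check river flow, plume salinity and dredging records for those dates. If there's no cap and the records don't settle it, run the analysis with and without 1957 and report both.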